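A carbon film only 20 nm thick can be pushed aside by the ionic liquid whose wetting it is supposed to reveal. At higher doses, I read, droplets sit on bare support even though the film was complete beforehand. Only inspection after dosing exposes the change.

I also read about gene-delivery vectors dried in tiny spots, each intended for one patch of cells. Rinsing around seeding can increase cross-contamination, possibly because the flow shifts vector or loosely settled cells. What I take from both is that correct placement before wetting says little about placement afterwards.

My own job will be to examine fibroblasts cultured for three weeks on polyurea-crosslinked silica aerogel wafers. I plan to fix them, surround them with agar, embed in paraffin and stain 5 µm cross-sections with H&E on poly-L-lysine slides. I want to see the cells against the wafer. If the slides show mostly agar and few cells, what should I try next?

The wafer slice is my equivalent of the carbon film, and the staining baths supply the flow. If it leaves with its cells, I could wrongly decide that fibroblasts grow poorly on it. Unlike the array users, I cannot drop the rinses.

In implanted tissue, this aerogel survives cutting but readily detaches early in staining from poly-L-lysine, silane and Superfrost, whereas egg albumin-coated glass retains it through H&E and coverslipping. The evidence is modest, and agar blocks need their own test. Before reseeding anything, I will recut onto albumin, include a cell-free wafer, and photograph before dewaxing and after coverslipping. Material missing from the start would implicate cutting or transfer, while loss between photographs would mean that adhesion had failed.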